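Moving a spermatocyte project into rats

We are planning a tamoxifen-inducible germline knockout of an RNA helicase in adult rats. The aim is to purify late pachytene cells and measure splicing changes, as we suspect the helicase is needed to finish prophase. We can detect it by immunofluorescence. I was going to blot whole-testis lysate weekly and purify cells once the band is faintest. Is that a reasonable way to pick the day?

A whole-testis band fades both when cells lose a protein and when the cells that made it die. Your faintest band could mark a testis with nothing left to purify.

In adult mice with Hnrnpa2b1 deleted by Ddx4-CreERT2, the time to collect is two days after dosing, when most spermatocytes are already negative. Total protein continues dropping afterwards, but apoptosis has taken almost all late pachytene cells by day 6, and most pachytene survivors are positive. I suspect those are cells Cre missed, with the deficient ones held back in zygotene.

A rat helicase might well behave differently, so measure its timing in sections. Use two or three knockouts and tamoxifen-treated controls at days 0, 2, 4 and 6 after the final dose. Stain for helicase, SYCP3 and H1t, stage with peanut agglutinin, and determine both late pachytene cells per tubule and the negative fraction per stage. Keep sampling if depletion lags.

Skip the weekly blots, and purify on the first day that offers enough late pachytene cells with most lacking helicase.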